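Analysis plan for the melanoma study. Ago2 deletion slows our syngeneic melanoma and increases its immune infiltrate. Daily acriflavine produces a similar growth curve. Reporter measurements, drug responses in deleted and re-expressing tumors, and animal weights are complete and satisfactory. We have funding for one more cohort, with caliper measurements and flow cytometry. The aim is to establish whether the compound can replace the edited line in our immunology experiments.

A quick verdict of equivalence would credit immunity for a growth delay that may not involve it. Acriflavine reaches host cells and can harm dividing ones. Despite clean controls, it can cut tumor leukocytes by about half and remain effective without lymphocytes, whereas deletion draws leukocytes in and depends on adaptive immunity. Because this pattern is not consistent across laboratories, we will test it in melanoma using two criteria.

1. **Immune dependence must agree.** Both interventions and their controls will run in immunocompetent and Rag2-deficient hosts. We will report R = mean intervention volume / mean control volume and test each intervention-by-host interaction on log volumes. An R that stays equally low in deficient hosts means T and B cells are dispensable, although innate cells could contribute.
2. **Infiltration must move the same way.** We will count CD45+ cells and subsets per milligram on treatment day five and subsequently. Any decline will trigger counts in blood, spleen and treated knockout tumors.

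If either criterion fails, we will retain the edited line and evaluate another compound.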